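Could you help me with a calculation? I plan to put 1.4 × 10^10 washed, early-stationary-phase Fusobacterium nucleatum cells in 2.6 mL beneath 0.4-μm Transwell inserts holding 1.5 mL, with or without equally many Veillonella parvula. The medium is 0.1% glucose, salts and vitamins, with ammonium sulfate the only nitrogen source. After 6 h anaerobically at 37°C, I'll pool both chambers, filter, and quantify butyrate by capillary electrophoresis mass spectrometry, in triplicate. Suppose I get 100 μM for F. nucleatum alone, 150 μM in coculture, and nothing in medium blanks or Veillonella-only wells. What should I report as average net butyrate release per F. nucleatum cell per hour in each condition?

A 0.4-μm membrane keeps the two species apart while letting butyrate diffuse between chambers. Because you pool both, the measured concentration applies to the full 4.1 mL. Your blanks and Veillonella-only wells leave nothing to subtract, so the denominator is just the F. nucleatum count multiplied by time.

Using the starting count would mislead if F. nucleatum multiplied more in coculture. To explain a 50% increase, however, the population would have to roughly double over the 6 hours. You are starting with about 5 × 10^9 stationary-phase cells per mL, roughly several milligrams of dry biomass in total, and supplying only about 4 mg of glucose and none of the amino acids or peptides this organism depends on. Fermenting that glucose, even with some cross-feeding from Veillonella, could add only a small fraction to the biomass. These are essentially resting suspensions, so the inoculum is the right count to use.

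Both conditions represent 1.4 × 10^10 cells × 6 h = 8.4 × 10^10 cell-hours. In monoculture, 100 μM × 4.1 mL gives 410 nmol, or **4.9 × 10^-18 mol per cell per hour (4.9 amol)**. In coculture, 150 μM gives 615 nmol, or **7.3 × 10^-18 mol per cell per hour (7.3 amol)**.

Report these as 6-hour averages with the standard deviation of your triplicates. Net release per F. nucleatum cell is 1.5-fold higher with V. parvula.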